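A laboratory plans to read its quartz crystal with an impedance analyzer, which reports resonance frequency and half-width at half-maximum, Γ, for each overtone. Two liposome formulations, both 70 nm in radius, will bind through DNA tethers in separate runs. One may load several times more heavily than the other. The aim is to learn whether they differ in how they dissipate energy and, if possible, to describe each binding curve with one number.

Compare the formulations at an equal frequency shift. The reason follows from what the analyzer measures.

Dissipation is D = 2Γ/f, so ΔD ≈ 2ΔΓ/f, where f is the resonance frequency of the chosen overtone. This is the quantity that QCM-D records, and for these liposomes it follows

ΔD = a|Δf|^β, with β ≈ 0.85.

Dividing by |Δf| gives the acoustic ratio,

R ≈ a|Δf|^−0.15.

A tenfold smaller shift thus multiplies R by about 1.4. Because this relation curves, straight lines fitted over different windows meet the zero-shift axis at different heights. For two samples,

R₁/R₂ ≈ (a₁/a₂)(|Δf₁|/|Δf₂|)^−0.15.

The last factor reflects loading, and it equals one when the shifts match. That leads to the procedure.

1. Use the same overtone, frequency normalization, buffer and tether. Confirm the radii too, since a roughly doubles between 25 and 100 nm.
2. Zero Δf and ΔΓ just before binding, note the baseline drift, and convert ΔΓ to ΔD.
3. Select a shift well above noise that both runs reach, and compare R there.
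4. To seek a whole-curve number, split each |Δf| range into lower and upper parts. In each part, fit the slope of log ΔD against log |Δf|, the linear intercept of R against |Δf|, and a with β held at one shared value, initially 0.85.
5. Shift the baseline by its observed drift and repeat those fits.
6. Choose the summary that holds steady. If the intercept is stable and the log slope approaches 1 at low signal, keep the intercept. If both formulations share a slope below 1 and a is stable, try a first, stating its exponent, units and fitted range. If neither holds, report the comparison from step 3 alone.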